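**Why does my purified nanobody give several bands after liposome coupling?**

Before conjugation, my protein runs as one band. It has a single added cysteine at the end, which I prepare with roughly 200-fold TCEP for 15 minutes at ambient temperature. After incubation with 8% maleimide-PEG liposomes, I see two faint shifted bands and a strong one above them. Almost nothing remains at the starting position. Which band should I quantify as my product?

**Accepted answer**

Ladders like this arise when protein molecules pick up different numbers of PEG-lipids. Your nanobody also has an internal disulfide, and being buried does not guarantee that it survives TCEP. Once it opens, three thiols are available to a densely reactive surface. Adding all the shifted bands together hides this.

For each rung, subtract the free protein's mass and divide by the PEG-lipid's mass. With a typical nanobody and a 3 kDa lipid, the desired product lies around 18–19 kDa, while roughly 25 kDa suggests three lipids.

To favor the lowest rung, cut reduction to 5 minutes or do the 15 minutes on ice, and remove TCEP immediately. Use about 4 mol% maleimide-lipid, making up the difference with methoxy-PEG-lipid. Compare old and new conditions on one gel, after quenching but before dialysis. Quantify both the fraction of protein coupled and the fraction of conjugate in that lowest rung, aiming to keep both high.

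This assignment rests on gel mobility, and nanobodies differ in stability. Mass spectrometry can settle the count, while a cell-binding assay will tell you whether yours still works.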